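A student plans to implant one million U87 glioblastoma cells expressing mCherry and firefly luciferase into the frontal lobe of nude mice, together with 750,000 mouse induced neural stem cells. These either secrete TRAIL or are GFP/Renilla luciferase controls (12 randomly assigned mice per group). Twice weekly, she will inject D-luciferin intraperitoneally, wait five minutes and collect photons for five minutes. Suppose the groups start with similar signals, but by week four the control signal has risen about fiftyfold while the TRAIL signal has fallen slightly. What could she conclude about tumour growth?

A tumour cell receives luciferin only after it has been absorbed from the peritoneum and carried to the brain. Between five and ten minutes after injection, its supply is probably still rising, so the image may precede peak output. Both groups share that timing, but larger, leakier tumours could receive substrate sooner. That might shift the ratio by roughly twofold, far short of the fiftyfold or greater separation observed.

The cell also needs oxygen and ATP to emit light. Brief anaesthesia and cooling affect both groups similarly, while hypoxia in large control tumours would tend to understate their growth. A cell undergoing TRAIL-induced apoptosis goes dark, which is the intended measurement, and it is implausible that cells would keep multiplying for weeks while each became fiftyfold dimmer. The control stem cells contribute no competing signal, because Renilla luciferase uses coelenterazine rather than D-luciferin.

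She can conclude that TRAIL-secreting stem cells strongly suppressed growth of co-implanted U87 tumours over four weeks, holding viable burden near its starting level while controls expanded greatly. The remaining signal indicates surviving tumour cells, and the slight fall is too small to establish regression. The result applies to cells implanted together, leaving treatment of established tumours untested.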